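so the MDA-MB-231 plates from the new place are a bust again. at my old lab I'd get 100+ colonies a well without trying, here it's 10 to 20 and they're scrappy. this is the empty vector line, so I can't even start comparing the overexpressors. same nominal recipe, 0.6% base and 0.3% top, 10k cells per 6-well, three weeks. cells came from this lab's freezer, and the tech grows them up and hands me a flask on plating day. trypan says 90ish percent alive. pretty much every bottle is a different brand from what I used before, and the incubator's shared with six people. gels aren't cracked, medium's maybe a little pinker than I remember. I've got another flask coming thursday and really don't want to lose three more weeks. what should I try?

My first suspect is the flask you're handed. Overconfluent, hungry or over-trypsinized cells can pass trypan and still clone badly. Ask today about passage number, split history and serum percentage. If it's below 10%, have it raised now, since in some lines a few days in low serum can cut colony formation even with full serum in the agar. Get Thursday's cells at 50 to 70% confluence, fed the day before. Harvest them yourself and send a mycoplasma test.

Next is the serum itself, since lots vary a lot in soft agar. Borrow one that works for someone's colonies, ideally your old lab's, and check that both layers end up at 10%. Then comes the gel: use low-melting agarose or your old brand, and cool it to 37 to 40°C before adding cells, working quickly.

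The pinker medium suggests it's running alkaline. Check the actual CO2 and your bicarbonate, since DMEM with 3.7 g/L runs alkaline at 5%, and L-15 is meant for air. Use the back of the incubator, fill the gaps between wells with sterile water, and feed twice weekly.

On Thursday, cross current and borrowed serum with current and alternative agarose, in triplicate, and put a duplicate plate in a quieter incubator. Also seed 300 cells per well on plastic. Poor growth there points to cells or medium, while good growth points to the gel or this stock's anchorage independence.

By days 7 to 10, you should see which conditions are making clusters. Request your old lab's cells or a fresh authenticated vial now, in case none do.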